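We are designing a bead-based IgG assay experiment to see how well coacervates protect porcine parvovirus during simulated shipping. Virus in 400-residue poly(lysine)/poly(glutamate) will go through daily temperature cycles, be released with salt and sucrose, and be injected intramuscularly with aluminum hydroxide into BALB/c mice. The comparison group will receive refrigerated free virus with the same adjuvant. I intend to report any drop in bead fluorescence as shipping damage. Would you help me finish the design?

That report could blame shipping for a loss that was present before the first temperature cycle. This preparation raises less IgG than free virus even when unheated and infectious, and your two groups differ in both formulation and temperature history.

Start with an unheated experiment. Give coacervate-derived virus, free virus in buffer, and free virus in your release solution at matching antigen and alum doses, and include polypeptides alone. Check the injected material microscopically for droplets. Read serial serum dilutions on beads bearing native antigen, derive titers, and report the coacervate geometric mean over each free-virus geometric mean, with confidence intervals.

The starting gap could come from the polypeptides, the release solution or undissolved coacervate. Comparing the two free-virus groups tests the solution, so do that before altering the polymers. Infectivity cannot substitute for these sera, since even heated free virus with no measurable infectivity still raises some IgG.

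Once that baseline is established, run the cycles and estimate shipping damage by comparing each formulation with its own unheated counterpart.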